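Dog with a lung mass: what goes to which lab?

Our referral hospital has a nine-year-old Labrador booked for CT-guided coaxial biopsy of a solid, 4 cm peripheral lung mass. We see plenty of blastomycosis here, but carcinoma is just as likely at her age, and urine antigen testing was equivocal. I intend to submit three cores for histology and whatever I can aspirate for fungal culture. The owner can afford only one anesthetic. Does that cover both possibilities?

**Best answer:** I would change one thing: split that aspirate and have some processed as a cell block. Your cores could all contain reactive lung beside a carcinoma, and nobody will look for cancer cells in the culture. Blocks are less sensitive than cores, but the two don't always fail in the same patient.

Once your cores are in 10% formalin, leave the introducer where it is, connect a 10 mL syringe, and aspirate before pulling out. Try even if the cores were poor, provided she is stable. Set aside the sterile volume microbiology needs, warning them about possible Blastomyces. The rest goes into formalin for paraffin embedding, even if the cores look beautiful. Request fungal stains too.

Treat malignant cells in either sample as a positive finding. If neither shows any and the mass remains worrying, keep investigating, even if a fungus grows.

In people, this may prevent about half of cancer misses, but the evidence is thin and may not transfer to dogs. Log each specimen separately against surgical findings or follow-up to see whether it helps your patients.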